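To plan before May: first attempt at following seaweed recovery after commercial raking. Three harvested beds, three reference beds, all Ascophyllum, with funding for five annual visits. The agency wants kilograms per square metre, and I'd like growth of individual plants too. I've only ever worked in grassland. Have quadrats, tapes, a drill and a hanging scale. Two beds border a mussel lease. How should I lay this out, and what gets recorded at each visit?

I'd use permanent quadrats and estimate weight without cutting, from each plant's length times its basal circumference (LC). That gives both kilograms per square metre and individual growth. The usual predictor, length times maximum circumference squared, fits clean plants better, but mussels may settle in your beds by the lease. They inflate that girth, and separating shoots bound by their threads breaks the plants you are following. Use basal girth in all six beds from the start.

1. Pair each harvested bed with a reference of similar exposure and slope. Ideally, the two beside the mussel lease form one pair. If they share a treatment, analyse with and without them. Get harvest dates and agreement on no further raking.

2. Run a 30 m transect along the middle of each bed, at matching tidal heights, with about ten randomly placed 50 cm square quadrats. Mark two corners with 316 stainless bolts, and map them, because the canopy will hide them.

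3. At each visit, count plants with holdfasts inside the frame. Record each one's longest frond and the circumference around all its shoots 2 to 3 cm above the holdfast, at a fixed tape tension, leaving tangles intact. Take only length for plants of 2 to 10 cm, just count smaller ones, and adopt a rule for merged holdfasts.

4. Tag about 30 plants per bed with loose, numbered cable ties, expecting losses. Record survival, cut ends and tip growth. Established shoots usually form one air bladder a year, so the distance between bladders gives annual extension.

5. Note canopy cover, Fucus, grazers, mussel fouling, time and observer, and photograph each quadrat.

6. Away from the plots, measure, cut, clean, drain and weigh about 35 plants per bed across all sizes, with permission. Bring a kitchen scale for small ones. Regress log weight on log LC (log length for small plants), checking whether beds or raked plants need their own equations. Correct for back-transformation bias, sum the predicted kilograms per quadrat and multiply by four. Trust these totals more than small changes in one plant's weight.

Visit in the same fortnight annually, since reproductive tips add considerable weight in spring and are then shed. Allow about two low tides per bed, working down with the ebb. Your replicates are the beds, so judge recovery by the narrowing gap between harvested and reference bed means.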